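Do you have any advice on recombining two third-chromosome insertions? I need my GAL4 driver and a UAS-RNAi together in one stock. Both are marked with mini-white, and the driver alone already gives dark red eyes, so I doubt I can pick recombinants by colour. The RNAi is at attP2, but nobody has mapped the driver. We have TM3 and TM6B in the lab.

I'd recombine them without relying on colour and identify the recombinants by PCR. Cross the driver to the RNAi line, collect virgin GAL4/RNAi daughters (males don't recombine), and mate them to TM3/TM6B males, ideally in a white background. Cross about 30 to 50 balanced sons individually to balancer virgins. Once larvae appear, squash each father and run PCRs for GAL4 and the RNAi vector, with both parental stocks as controls. Each son received only one maternal third chromosome, so a double positive is a recombinant.

Choose fathers carrying TM6B and use TM3/TM6B virgins, then intercross their offspring that carry TM6B but not TM3. Tubby also lets you genotype larvae later. Keep two or three independent lines and confirm expression and knockdown in each.

The yield depends on where the driver sits relative to attP2, at 68A4 on 3L. Expect up to a quarter of sons to carry both if they are far apart, and one in twenty at 10 cM. Colour may still help you enrich, so compare newly eclosed males and favour the darkest. Check the RNAi marker too: standard TRiP lines use vermilion rather than mini-white, and attP2 itself carries yellow+, which you can follow in a yellow background. If the knockdown gives a visible phenotype, that can replace the first PCR screen.

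If you get nothing from about 100 males, map the driver by inverse PCR. Do check its origin before starting, because Janelia GAL4s are usually at attP2 themselves, and two insertions at the same site cannot be recombined together. For tight linkage, switch to an RNAi on the second chromosome, such as one at attP40.

The finished stock will experience knockdown every generation, so it may be sickly or accumulate suppressors. Keep it at 18°C, and if the GAL4/RNAi females are weak or sterile, raise them cool too. A balancer carrying tub-GAL80 is useful if cooling isn't enough.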